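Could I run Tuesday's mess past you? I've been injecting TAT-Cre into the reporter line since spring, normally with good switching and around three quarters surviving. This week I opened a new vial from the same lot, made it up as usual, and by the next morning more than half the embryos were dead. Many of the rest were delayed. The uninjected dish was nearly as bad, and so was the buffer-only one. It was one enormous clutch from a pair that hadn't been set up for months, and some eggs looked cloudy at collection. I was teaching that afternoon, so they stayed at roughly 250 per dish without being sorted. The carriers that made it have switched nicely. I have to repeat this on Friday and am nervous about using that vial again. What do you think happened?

I think you had a poor clutch, made worse by crowding, and the vial is very probably fine. The uninjected embryos never saw Cre or a needle and did nearly as badly, while the good switching in the survivors shows that the protein is active.

Females that haven't spawned for months often release a large batch of overripe eggs, which fits the cloudiness at collection. Left unsorted at 250 per dish, the dead eggs would then have fouled the water and used up oxygen, killing or delaying their neighbours. You can't separate those two effects now, but you can fix both on Friday:

- Set up several pairs that have spawned well in the past week or two, and keep their clutches separate. Discard any clutch with many cloudy eggs.
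- Use the same vial at your usual dose, with uninjected and buffer-only siblings from each clutch.
- Split the embryos into about fifty per 90 mm dish straight after injecting. That takes a minute and protects them even if you get called away.
- Remove dead and unfertilised eggs at around four hours and again the next morning, changing the medium each time. If you're teaching, ask someone to do the first sort.
- Make fresh embryo medium and check that the incubator is at 28.5°C, since all three groups shared those too.

Friday's controls will settle it. If the uninjected embryos do badly in just one clutch, blame the eggs, and if they do badly across clutches, look at the medium, dishes and incubator. Only if both controls thrive while the Cre group falls well below your usual three quarters would I question the preparation. In that case, recheck the dilution and drop size, and try half the dose before opening another vial.

I'd leave Tuesday's survivors out of anything quantitative, given the delay. Spawn that pair every week or two before relying on them again, as egg quality usually recovers once the old eggs are cleared.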